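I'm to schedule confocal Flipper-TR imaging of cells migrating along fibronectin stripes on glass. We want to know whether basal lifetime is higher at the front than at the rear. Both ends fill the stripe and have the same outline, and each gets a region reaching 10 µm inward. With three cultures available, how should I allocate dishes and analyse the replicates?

Both regions include a boundary where adjoining surfaces blur together, so one surface's signal could be assigned to the other. Soluble milk proteins can likewise float with extracted organelle membranes and be scored as membrane-bound. On glass, the outer 1–2 µm reads high even at retracting edges, probably because it includes unadhered membrane, about 0.25 ns higher. That would inflate an edge-minus-centre estimate of the long protrusion gradient.

But to bias a difference, the rim has to weigh more on one side. My regions have matching depths and outlines, so it approximately cancels, and I needn't reserve dishes for measuring it.

I'll image each culture on its own day, assign front and rear from motion, and subtract rear from front within each cell. Then I'll average those differences by culture and report three biological replicates.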